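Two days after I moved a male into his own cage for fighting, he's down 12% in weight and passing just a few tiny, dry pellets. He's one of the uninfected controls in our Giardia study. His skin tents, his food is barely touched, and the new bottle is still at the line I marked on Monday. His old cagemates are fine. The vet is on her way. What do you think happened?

He most likely isn't getting water from the new bottle. An unchanged level, tenting skin and dry pellets point to dehydration, and thirsty rodents stop eating. Suspect an airlock or stuck ball, then a spout he can't reach. Tap the tip and check its height. If it flows and he's used to automatic watering, he may not recognize it.

Give him a tested bottle now, with gel or soaked chow on the floor, and warm half the cage. Don't syringe water into his mouth, since he could aspirate. The vet will probably give warmed subcutaneous fluids, typically 0.5 to 1 mL for an adult mouse. Call her now if he's cold or barely responsive.

If the bottle works and he ignores offered water, pain from fighting is next. Have her check for hidden bites, especially around the rump and genitals, and for a distended bladder, which could mean an urgent obstruction. Giardia is a poor fit.

With simple dehydration, he should brighten within hours and regain much of the weight in a day or two. Weigh him twice daily and check your humane endpoint, as he may be close. Record the incident, flag these days in his data, and make a habit of tapping every new sipper until it drips.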